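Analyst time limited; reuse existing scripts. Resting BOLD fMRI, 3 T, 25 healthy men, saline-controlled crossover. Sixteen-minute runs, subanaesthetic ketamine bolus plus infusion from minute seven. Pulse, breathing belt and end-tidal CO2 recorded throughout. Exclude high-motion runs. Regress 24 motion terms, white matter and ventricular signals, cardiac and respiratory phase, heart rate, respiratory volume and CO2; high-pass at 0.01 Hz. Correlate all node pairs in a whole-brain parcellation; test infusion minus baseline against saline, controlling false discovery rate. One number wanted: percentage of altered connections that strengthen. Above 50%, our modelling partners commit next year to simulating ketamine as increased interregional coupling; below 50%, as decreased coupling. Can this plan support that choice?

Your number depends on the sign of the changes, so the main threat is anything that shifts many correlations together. Ketamine's effects on movement, breathing and circulation can do just that, and saline will not mimic them. You record these well, but a good recording does not guarantee a complete model of their imprint on the images. If more patterned noise remains during infusion than at baseline, regions sharing it will appear more strongly coupled. You therefore need to know whether your percentage stays on the same side of 50% when that noise is sought in the images directly, using independent component analysis (ICA).

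No inspection of your design could answer that. What has been found experimentally is that ketamine can look predominantly strengthening with your kind of regression and predominantly weakening once ICA noise components are removed. How widely this holds is uncertain, and some of what ICA removes may be neural.

Your single pipeline is thus too fragile a basis for a year's modelling. Keep your scripts, but add a parallel branch that also regresses out components flagged by a classifier such as FIX, reviewing a few ketamine and saline runs by eye. Send your partners both percentages. They can adopt a direction if the two clearly agree, and should keep both simulations alive if they conflict.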